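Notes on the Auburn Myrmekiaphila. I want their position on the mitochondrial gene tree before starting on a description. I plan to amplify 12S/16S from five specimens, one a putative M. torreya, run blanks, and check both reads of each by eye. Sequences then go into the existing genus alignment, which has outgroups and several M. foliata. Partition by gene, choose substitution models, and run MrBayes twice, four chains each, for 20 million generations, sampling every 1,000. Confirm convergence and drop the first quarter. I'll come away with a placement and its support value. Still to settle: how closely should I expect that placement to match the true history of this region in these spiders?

Consider what the 12S/16S molecule has been through. It passed from mother to offspring essentially without recombination, so both genes share one genealogy and can reasonably be fitted to one tree. After collection, it may fragment during storage, but in properly preserved spiders that mostly causes failed amplification, with little chance of a convincingly altered sequence. During PCR it could be outcompeted by a nuclear copy, which blanks would not reveal. Mitochondrial templates greatly outnumber such copies, however, and mixed products usually show in the two reads. A clean nuclear copy dominating several specimens is possible but unlikely.

Once in the alignment, the sequence has to be matched to its relatives position by position. Ribosomal loops gain and lose bases, and rapidly changing sites can overwrite earlier substitutions. This can disturb deep branches and the root, but within a genus it is unlikely to displace specimens that share many changes with close relatives. A placement resting mainly on gap-rich loops would deserve less trust.

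The choice of Bayesian inference could matter if rival placements fit almost equally well. Maximum likelihood with comparable models reads the same signal and should usually recover the same well-supported groups. Differences are expected mainly at short, weakly supported branches, and posterior probabilities tend to run higher than bootstrap values. Two converged runs of this length should be ample for sampling the trees.

A strongly supported placement, with a posterior probability of about 0.95 or more, should therefore be expected to match the region's true history closely among the lineages sampled. The support value is conditional on the alignment and model, and weakly supported nodes should be treated as unresolved. The plan is suitable as it stands for finding the mitochondrial placement. Whether that genealogy also marks species boundaries is a separate question for the description, drawing on morphology or nuclear data.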